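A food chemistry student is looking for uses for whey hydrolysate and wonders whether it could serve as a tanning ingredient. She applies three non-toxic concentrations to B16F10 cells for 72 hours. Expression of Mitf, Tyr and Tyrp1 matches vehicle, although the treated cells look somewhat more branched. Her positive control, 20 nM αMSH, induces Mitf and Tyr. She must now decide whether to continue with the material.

She should repeat the test in the presence of an αMSH dose that has no effect of its own, a step called priming.

**Question 1. Why does her first experiment leave the matter open?**

Pigment cells in skin receive αMSH and other messages from neighboring keratinocytes. Her monoculture omits these, so a hydrolysate that heightens the response has little to act on. The positive control proves only that the cells respond when hormone is supplied. The extra branching, or dendricity, is another reason to look again.

**Question 2. How should she run and analyze the repeat?**

She first tries αMSH across 0.02 to 20 nM and selects the highest level that raises neither transcripts, tyrosinase activity nor melanin. About 0.2 nM is a starting estimate, and a strong dose could conceal the effect.

Using phenol red-free medium and matched solvent, she prepares vehicle, priming alone, 20 nM αMSH, and each hydrolysate concentration with and without priming. Both additions are made together, and RNA is taken at 72 hours. If priming alone raises expression, she repeats with less.

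Fold change is 2^(−ΔΔCt), with primed samples referred to priming alone and unprimed samples to vehicle. The interaction term of a two-way ANOVA on ΔCt tests whether the hydrolysate's effect depends on the hormone.

**Question 3. How should she confirm and describe a response?**

She follows a dose-dependent rise by assaying primed cultures for L-DOPA oxidation at 475 nm and for melanin in cells and medium at 405 nm, subtracting hydrolysate blanks and dividing by cell protein. For a second, possibly less sensitive model, she adds one B16F10 cell per five HaCaT keratinocytes seeded the previous day, treats after 12 hours, and uses verified mouse-specific primers for all genes.

Activity seen only with priming makes the hydrolysate a potentiator. The method has little validation across materials, and even a clear hit would not show that it tans human skin.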